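A fly geneticist would naturally assume that a repressor made under a neuron's own marker gene will protect that neuron from an engineered activator. Yet the repressor line CCAP-Gal80 leaves the activator MIP-Gal4 partly working in key moulting neurons, probably by supplying too little repressor. Other lines suppress it.

The obvious tool for shutting something down may merely turn it down, so candidates need comparing.

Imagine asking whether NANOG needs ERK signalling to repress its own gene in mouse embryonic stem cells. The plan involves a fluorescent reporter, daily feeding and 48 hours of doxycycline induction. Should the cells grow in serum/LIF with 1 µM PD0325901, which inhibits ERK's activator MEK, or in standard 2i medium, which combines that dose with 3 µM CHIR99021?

Like the fly lines, both media promise silence, and choosing by reputation leaves the promise untested. Should ERK slip past its inhibitor as Gal4 slips past Gal80, repression could continue and ERK be wrongly dismissed.

As it happens, 2i is the doubtful choice. CHIR can revive phosphorylated ERK from roughly 8 hours after feeding, leaving much of each day uncovered. PD alone can maintain suppression between daily feeds and remove the autorepression that 2i permits.

Choose PD alone in serum/LIF, adapt for two passages, and compare induced with uninduced cells. Because experience varies among laboratories, check both media yourself, blotting phosphorylated and total ERK about every four hours after feeding, across both days.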